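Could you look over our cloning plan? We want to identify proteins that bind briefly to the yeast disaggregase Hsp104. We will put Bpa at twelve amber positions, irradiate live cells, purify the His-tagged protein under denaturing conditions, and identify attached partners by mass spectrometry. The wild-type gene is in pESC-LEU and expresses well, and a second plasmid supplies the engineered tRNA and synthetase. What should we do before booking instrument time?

The usual approach is to mutate the working clone as it stands, but that would copy a hidden problem into all twelve constructs. pESC-LEU carries a leucine tRNA gene reported to greatly impair Bpa incorporation. Your wild-type protein needs no amber suppression, so its good expression cannot reveal this. Less Bpa means less captured partner, and real interactors could fall below the spectrometer's detection limit.

I would proceed in this order.

1. Locate the tRNA gene, which begins 463 nucleotides upstream of the LEU2 start codon and may be unannotated.
2. Check that HpaI and SfoI cut only there, remembering to search your insert. Cut with both, purify the backbone, and join its blunt ends. If there are extra sites, remove the gene by inverse PCR, preserving the LEU2 promoter.
3. Sequence the junction, confirm growth without leucine, and then make the mutants.
4. Before scaling up, confirm by blotting that full-length protein depends on Bpa and that a known contact cross-links.

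The evidence for interference is qualitative, so I cannot promise a particular gain. Expressing one mutant from both backbones would measure it.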